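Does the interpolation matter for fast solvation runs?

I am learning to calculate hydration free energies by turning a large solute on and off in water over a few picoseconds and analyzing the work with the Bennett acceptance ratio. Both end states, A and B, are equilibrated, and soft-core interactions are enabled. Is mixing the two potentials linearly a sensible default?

For large solutes, linear mixing leaves water inside too long, which raises dissipation. Combine your soft cores with enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

Two choices are essential. The offset moves, E = (1−λ)μ_A + λμ_B, and s is negative, initially −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Here μ and σ are each end state's mean and standard deviation of U_B − U_A. Together they provide feedback: whenever water holds that difference above E, coupling intensifies and hastens cavity formation. Your work must include the shifting offset, and your A-to-B result needs E(1) added.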